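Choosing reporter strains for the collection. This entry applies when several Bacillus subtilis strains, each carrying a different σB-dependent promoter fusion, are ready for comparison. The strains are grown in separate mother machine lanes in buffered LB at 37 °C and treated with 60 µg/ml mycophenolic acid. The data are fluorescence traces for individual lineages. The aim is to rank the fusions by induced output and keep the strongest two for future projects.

1. Book at least 10 hours of treatment, with frames every 10 minutes. This drug takes about 190 minutes to give half-maximal signal, which then stays high. A one-hour assay suited to 40 µM CCCP, whose transient signal is half-maximal in about 20 minutes, would mostly rank background expression.
2. Grow the loaded cells for 10–12 hours first, so that baselines represent exponential growth.
3. Time each lane's delay with dye and count from drug arrival, because tubing can add about 50 minutes.
4. Calculate (mean − baseline)/(maximum − baseline) for each strain. Choose a shared window where all responding strains stay above roughly 0.9 and are flat. Expect about 6–8 hours, but trust your curves, since that figure is extrapolated.
5. Average four to six frames per lineage in that window and subtract its baseline. Rank strains on these values, because earlier readings confuse speed with strength.
6. Check the ranking against DMSO and ΔrsbP controls to establish specificity, and recalculate without dying cells and crowded channels, which produce false peaks.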